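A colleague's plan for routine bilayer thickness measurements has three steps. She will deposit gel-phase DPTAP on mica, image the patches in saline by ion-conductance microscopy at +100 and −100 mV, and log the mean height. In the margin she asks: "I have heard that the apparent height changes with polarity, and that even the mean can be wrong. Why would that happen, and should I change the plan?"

Height changes with polarity because DPTAP and mica differ in surface charge. The mean probably fails because pipette standoff peaks near zero charge and drops for either sign, so reversing the voltage does not simply reverse the error. Expect about 9 nm for a 5 nm bilayer.

Drop the averaging, and confirm the effect by reversing and restoring the bias, with 2–5 minutes to settle each time. If a 1 nm error is acceptable, log the reading with the pipette at +100 mV relative to the bath. Otherwise, measure the step between two stacked DPTAP bilayers.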